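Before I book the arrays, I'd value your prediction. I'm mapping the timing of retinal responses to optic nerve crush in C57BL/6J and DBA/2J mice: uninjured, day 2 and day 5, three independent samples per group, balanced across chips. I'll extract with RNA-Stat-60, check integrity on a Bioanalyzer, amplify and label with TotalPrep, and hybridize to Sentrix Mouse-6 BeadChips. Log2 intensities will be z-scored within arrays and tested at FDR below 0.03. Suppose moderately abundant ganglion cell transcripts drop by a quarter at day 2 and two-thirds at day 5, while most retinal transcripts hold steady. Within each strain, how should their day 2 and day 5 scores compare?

Your signal starts as RNA in ganglion cells, which contribute a small share of the retina's total. For transcripts largely confined to them, the other cells dilute the signal but preserve the fold change. Since most transcripts hold steady, loading equal amounts of RNA also preserves it. Extraction leaves some RNA behind, but there is no reason for it to lose these messages selectively on one day, and the Bioanalyzer will reveal appreciable degradation.

Oligo-dT priming and T7 amplification then favour some transcripts over others, and each probe has its own hybridization efficiency. Those factors largely cancel when you compare the same probe within a strain. That includes a DBA/2J mismatch under a probe, which would be present at every time point. Background and cross-hybridization do compress fold changes, but to erase the difference between 75% and 33% remaining, the signal would need to sit near the floor or at saturation. Moderately abundant transcripts should be clear of both.

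Finally, z-scoring subtracts each array's mean log intensity and divides by its standard deviation. This could mislead if injury reshaped the whole distribution, but a small set of changing transcripts among tens of thousands of probes will barely move either number. Balancing the groups across chips also keeps chip effects from following time.

You should therefore see lower scores at day 5 than at day 2 in both strains, with both below uninjured retina. The underlying log2 changes are about −0.42 and −1.58, so the day 5 drop should be roughly three to four times as large. If the within-array standard deviation is around 1.5 to 2, that means roughly 0.2 to 0.3 and 0.8 to 1.1 z units, probably a little less after compression. Day 2 may miss your FDR threshold for many genes with three samples, so use the estimated changes to describe onset.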